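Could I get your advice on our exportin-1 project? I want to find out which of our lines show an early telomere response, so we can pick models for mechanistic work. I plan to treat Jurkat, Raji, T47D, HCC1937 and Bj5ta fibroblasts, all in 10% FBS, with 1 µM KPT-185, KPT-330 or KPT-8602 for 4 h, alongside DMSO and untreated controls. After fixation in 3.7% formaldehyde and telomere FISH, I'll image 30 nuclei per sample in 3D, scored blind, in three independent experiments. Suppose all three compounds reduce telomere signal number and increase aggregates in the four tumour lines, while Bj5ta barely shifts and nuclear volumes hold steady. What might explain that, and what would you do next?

Let's follow a tumour cell through the four hours. The compound enters, binds Cys528 of exportin-1, and blocks export, so cargo accumulates in the nucleus over the first hour or two. That leaves time for telomere proteins or chromatin attachments to change. If telomeres move together, several spots become one brighter spot, giving us both fewer signals and more aggregates. Actual shortening could hardly do that in four hours.

Could our cell simply be dying by the time we fix it? Apoptotic condensation would crowd telomeres, and Jurkat is the likeliest candidate. But it would have to affect a substantial share of nuclei in all four lines, unusually early, without reducing their volumes. That is a poor fit.

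Could it have changed cell-cycle phase? Four hours is roughly a fifth of a cycle or less, so redistribution should be limited. An accumulation in G1 might lower signal counts, but would not readily increase aggregates.

Now let's be the fibroblast. We see the same drug and serum, but have a more stable genome, hTERT-maintained telomeres and probably less dependence on export. We might also respond less because we grow more slowly or belong to a different lineage. Those possibilities limit a general claim of tumour specificity from one line, but they don't undermine which lines respond.

So we'd read this as real, early telomere clustering in the four tumour lines, probably through exportin-1, with Bj5ta relatively insensitive. We'd take forward a strong lymphoid responder and a strong breast responder, keeping Bj5ta as the comparator. Next we'd confirm export blockade in each by nuclear RanBP1 accumulation, and test rescue with XPO1 C528S, since the three compounds share related chemistry. A short time course with TRF2, 53BP1 and EdU would then show whether clustering accompanies telomere damage or depends on replication.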